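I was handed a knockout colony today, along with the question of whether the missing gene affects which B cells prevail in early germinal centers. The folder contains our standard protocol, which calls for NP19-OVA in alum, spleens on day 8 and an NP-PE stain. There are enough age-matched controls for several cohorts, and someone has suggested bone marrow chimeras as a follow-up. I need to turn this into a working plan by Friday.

Who would the NP binders be competing against? At that loading, their avidity advantage leaves hardly any OVA binders. If deletion strengthens the winner, I would have almost no room to see it. I need an antigen that lets both populations coexist, and then another that swaps their ranks.

1. I will mix NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at roughly 1:1, 5:1 and 10:1 molar ratios. After a night at room temperature, I will remove precipitate and dialyze against PBS.

2. I will estimate NP per OVA as (A430/4230)/(A280/30590), aiming for about 3 and about 9.

3. Those values are nominal, so the wild-type pilot matters most. Every batch gets tested at 100 µg intraperitoneally, mixed 1:1 with alum, with spleens taken on day 8. I need one where OVA leads and one where NP leads, with the runner-up plainly measurable.

4. I will immunize knockouts and controls with each, then measure NP-PE and OVA tetramer binding on live B220+ Fas+ GL7+ cells. Fresh tetramer takes singly biotinylated OVA and streptavidin-PE at a 4.1:1 molar ratio for two hours on ice. Two PE probes mean parallel tubes.

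5. For each mouse, I will divide the normally dominant frequency by the subdominant one and compare genotypes. I will also show both frequencies, their sum and germinal center size.

Losing a brake on dominance should help OVA at low loading and NP at higher loading. If one specificity benefits both times, I will suspect the repertoire or antigen. Either way, I will check naive precursors, serum IgG1 against both targets and, by ELISA, OVA epitope masking.

The follow-up should be B cell-specific deletion, which may reproduce an effect only partly. Chimeras ask whether mutant cells beat wild-type cells and could be negative despite altered dominance. Support for this design comes from one gene at day 8, and my ratio cannot separate competition before entry from competition inside germinal centers.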